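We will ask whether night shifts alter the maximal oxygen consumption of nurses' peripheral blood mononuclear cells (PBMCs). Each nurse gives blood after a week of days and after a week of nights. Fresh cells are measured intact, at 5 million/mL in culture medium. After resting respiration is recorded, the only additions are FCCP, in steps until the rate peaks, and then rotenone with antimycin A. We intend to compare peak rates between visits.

Titrating a reagent until respiration peaks is the usual approach, and it misleads when that reagent is digitonin. With succinate and ADP, PBMCs respond to digitonin in two phases, and the peak dose is high enough to push uncoupled capacity (E) below ADP-stimulated capacity (P) in a full run. Permeabilized assays therefore need a dose at which E and P agree and both stay high.

Our cells, however, remain intact. They receive no digitonin, and FCCP crosses the plasma membrane unaided. There is no detergent dose to calibrate, so the FCCP peak is the right measure and the analysis will proceed as intended.

We will add FCCP in small increments until another addition gives no further rise, and take the highest stable rate. From this we will subtract the rate remaining after rotenone and antimycin A, then express the result per million cells. Processing delay will be the same at both visits. We will report the mean within-nurse difference between schedules with its 95% confidence interval.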